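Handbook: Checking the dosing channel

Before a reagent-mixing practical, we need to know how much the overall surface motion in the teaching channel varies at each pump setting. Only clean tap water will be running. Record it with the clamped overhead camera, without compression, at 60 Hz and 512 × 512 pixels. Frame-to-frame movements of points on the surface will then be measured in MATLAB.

1. Give PointTracker a BlockSize of [129 129] and a NumPyramidLevels of 1. Although slower, this combination cuts down the large false jumps that the standard 31-pixel window and three levels produce on object-free water.
2. Enter 8 for MaxBidirectionalError, because most water tracks fail a 0.25-pixel forward-backward test. Eight is a practical choice, with no proven advantage over intermediate values.
3. Subtract consecutive positions to obtain image velocity, which may differ from the water's speed.
4. Keep this configuration at every pump setting so that the results are comparable.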